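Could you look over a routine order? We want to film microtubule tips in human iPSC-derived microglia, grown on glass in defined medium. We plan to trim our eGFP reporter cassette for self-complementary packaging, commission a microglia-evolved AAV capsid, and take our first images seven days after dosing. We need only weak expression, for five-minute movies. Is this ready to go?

Several of your steps pay to overcome an obstacle that the plan never measures. Difficulty attributed to a cell type often belongs to particular pairings of vehicle and environment, so workarounds adopted in advance may be unnecessary. If they succeed, nobody finds that out.

For you, the workarounds are the trimming, the special capsid and the week's wait. Good movies on day seven would seem to justify all three, even if a plain vector would have served on day two.

That can happen in neonatal mouse microglia in serum. There, off-the-shelf single-stranded AAV-DJ with CBh can give weak, even expression fit for tip tracking within two days, with no detectable inflammatory marker response. The basis is unknown and labs differ in their results. Your human cells in defined medium may well need the specialised route.

Before ordering, try a stock AAV-DJ CBh-eGFP at 5 × 10^4 genomes per cell, bracketed threefold each way. Count positive cells on days two, four and seven, and compare IL1B and PTGS2 with untreated and LPS controls. If labelling is early and the markers stay flat, package your untrimmed reporter the same way and confirm trackable comets. Otherwise, go on with your specialised capsid.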